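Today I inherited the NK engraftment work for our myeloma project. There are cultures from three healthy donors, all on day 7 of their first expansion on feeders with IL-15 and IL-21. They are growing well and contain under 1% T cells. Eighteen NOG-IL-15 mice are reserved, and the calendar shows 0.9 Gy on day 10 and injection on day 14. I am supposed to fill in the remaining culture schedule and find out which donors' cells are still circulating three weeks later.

The main decision is when to stop the cytokines. Feeding through day 14 would give me the most cells, but they would be strongly activated, and irradiated recipients can lose weight sharply within a day or two of receiving such cells. Severity depends on the donor, and I know nothing about these three in mice. The low T-cell count only reassures me about later graft-versus-host disease, and rinsing the cells on injection day will not switch them off. They need time without stimulation, after which the transgene will provide IL-15.

Until day 12, I will keep expanding, aiming well above the fifty million cells per donor needed for five recipients each. The remaining three mice will get vehicle.

On day 10, I will weigh and irradiate all eighteen. I am keeping 0.9 Gy because this strain does badly at 1.5 Gy.

On day 12, I will measure viability, CD69, CD16, NKp46 and NKG2D. Then I will wash each culture and reseed it at one million cells per mL in RPMI plus 10% serum. I will label the flasks "no cytokines" so that nobody supplements them out of habit.

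On day 14, I will repeat the panel, expecting only CD69 to have dropped. If so, I will weigh the mice and inject ten million washed cells into each recipient's tail vein.

From then on, I will weigh daily and apply our approved endpoints. I will test plasma for human IFN-γ during the first two days, hoping for little or none, and count blood CD45⁺CD56⁺ human cells on day 35.

Resting does not appear to reduce engraftment or antibody-dependent killing, but the evidence is slim and 48 hours is only a starting point. This run is therefore my donor pilot. Any donor whose cells stay activated or cause weight loss gets a four-day rest next time or is replaced.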